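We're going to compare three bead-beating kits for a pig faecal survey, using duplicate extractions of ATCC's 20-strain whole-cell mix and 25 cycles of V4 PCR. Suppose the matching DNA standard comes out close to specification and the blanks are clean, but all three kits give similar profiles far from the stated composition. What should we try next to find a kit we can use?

Best answer: PCR bias is most people's first suspect, but a good DNA standard would argue against it.

Look instead at the fact that all those failures would involve one test material. When different methods miss a target in the same way, they may share a bias, or the target may be unusual. Trying more methods on that material leaves both explanations open.

Check the Bacillus column. With this product it can exceed 30% against a nominal 6%, squeezing everything else, even when the kits work well on other material. The cause hasn't been established, and the familiar difficulty of lysing Gram-positives predicts the opposite. You could discard three usable kits over it.

So change the mock before buying a fourth kit or altering lysis. Run an independent whole-cell product, such as Zymo's eight-bacterium mix, beside ATCC in duplicate with all three kits. If it comes within roughly threefold of its copy-number-adjusted expectations while ATCC stays badly skewed across the board, report ATCC and leave it out of the ranking. Choose on the second mock, the blanks and convenience. If both mocks fail with every kit, turn to the steps that your extractions have in common.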